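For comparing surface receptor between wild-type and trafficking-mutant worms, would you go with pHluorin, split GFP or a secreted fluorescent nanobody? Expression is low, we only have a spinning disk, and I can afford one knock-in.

I'd knock in superecliptic pHluorin on the extracellular side, using a short flexible linker after the signal peptide if the N-terminus is exposed. It is quenched in acidic compartments, so it best approximates surface receptor. Its weaknesses are dimness and some signal from the near-neutral ER, which matters if your mutant traps receptor there.

A secreted nanobody can be brighter, but it accumulates in endosomes, so an endocytosis mutant can look dimmer despite having more surface receptor. Split GFP with a secreted large fragment matures slowly and is effectively irreversible, so it also records history. It is better for asking whether receptor ever reaches the surface.

Your one knock-in keeps a fallback open, because common GFP nanobodies bind pHluorin. Add an ALFA tag in the same insertion for a second handle. If pHluorin is too faint, inject dye-labeled nanobody into the body cavity and image promptly.

Check that the tagged worms behave normally, then use a 60x or 100x high-NA objective, 2x2 binning and exposures of around 300 to 500 ms. Find cells with a red marker to limit bleaching, and compare stage-matched animals with untagged worms for autofluorescence. Where you can expose the cells by dissection, a pH 5.5 rinse identifies the surface fraction, and ammonium chloride reveals the hidden acidic pool.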